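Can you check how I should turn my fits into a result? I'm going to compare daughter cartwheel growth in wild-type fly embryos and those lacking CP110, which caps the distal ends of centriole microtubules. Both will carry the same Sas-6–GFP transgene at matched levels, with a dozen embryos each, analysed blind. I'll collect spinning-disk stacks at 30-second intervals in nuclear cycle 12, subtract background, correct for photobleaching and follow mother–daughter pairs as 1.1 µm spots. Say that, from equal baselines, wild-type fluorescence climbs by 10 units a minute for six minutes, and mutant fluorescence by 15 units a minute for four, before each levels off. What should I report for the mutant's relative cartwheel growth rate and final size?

Your fits imply faster growth for a shorter time, with both genotypes gaining 60 units (10 × 6 and 15 × 4).

A 1.1 µm spot cannot separate centriole ends, so Sas-6–GFP entering uncapped distal ends would be counted too. However, Sas-6 incorporates by assembling into the cartwheel, and exposed microtubule tips offer no obvious binding site. Extra distal loading should also raise the baseline or plateau, and both match. It would take a coincidentally equal loss of cartwheel signal to hide it.

The direct reading holds. Report that mutant cartwheels grow 1.5 times as fast for two-thirds as long, reaching the same final size by Sas-6–GFP fluorescence, with confidence intervals calculated across embryos.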